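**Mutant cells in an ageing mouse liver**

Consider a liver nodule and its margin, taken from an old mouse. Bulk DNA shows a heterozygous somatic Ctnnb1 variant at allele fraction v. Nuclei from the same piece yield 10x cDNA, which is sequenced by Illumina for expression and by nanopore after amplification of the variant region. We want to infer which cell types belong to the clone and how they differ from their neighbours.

In diploid tissue, a fraction 2v of nuclei are carriers, although polyploid hepatocytes make this approximate. With balanced expression, n captured transcripts all miss the variant with probability 0.5^n. The expected mutant share of genotyped nuclei is therefore 2v × mean(1 − 0.5^n), between v and 2v.

This assumes that every counted molecule represents a captured transcript. Chimeras or tag errors could break that assumption, though their role is untested. Copies of a spurious molecule agree with one another, so consensus cannot remove it. A severalfold excess thus suggests artifacts and warrants stronger support thresholds.

A real transcript, however, may also appear in Illumina under the same gene, barcode and UMI. Requiring that match defines a strict set, while requiring only the barcode defines a permissive one. Genotype each through quality-weighted UMI consensuses.

Since a few false calls can invent a carrier lineage, strict calls must decide clone membership. Since expression tests need numbers, use permissive calls within those lineages, checking directions against strict calls. Finally, expectation alone cannot prove a lineage negative. Unexpected strict calls, like those in the disputed microglia of cortical dysplasia, need DNA testing before deletion.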